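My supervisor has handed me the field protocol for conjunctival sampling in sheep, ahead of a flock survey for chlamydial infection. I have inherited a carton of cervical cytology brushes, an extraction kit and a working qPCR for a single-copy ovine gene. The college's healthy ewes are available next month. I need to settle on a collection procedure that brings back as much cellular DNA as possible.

A host Ct comes at the end of a chain: the device touches mucosa, detaches cells, carries them away and sheds them during extraction. Stiff bristles mainly help the second link, so I cannot rank collectors by feel. In healthy cats, a little flocked swab outyields a cervical brush roughly fivefold. I'll start with that swab, although sheep have larger eyes and the advantage may not carry over.

To find out, I'll give each ewe both devices, one per eye at random. For 80% power, I need 8 × (SD/difference)² + 2 animals, which is 34 for one cycle if the paired SD is two. I'll book spares to replace infected ewes and any with inflamed eyes, whose inflammatory cells would inflate yield.

Both devices will go through our actual field storage and extraction, then duplicate qPCR with standards. Tenfold dilutions should run about 3.3 cycles later if uninhibited. I'll check the brush-minus-swab differences for normality, run a paired t-test and report (1 + efficiency)^(mean difference). That settles relative DNA yield, while detection rates will need infected sheep.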